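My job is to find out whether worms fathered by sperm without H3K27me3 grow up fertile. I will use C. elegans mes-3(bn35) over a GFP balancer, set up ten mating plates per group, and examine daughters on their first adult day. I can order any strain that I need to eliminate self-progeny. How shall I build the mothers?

I am tempted to treat that last choice as housekeeping. But it fixes the setting in which the loss gets tested, and a system with capacity to spare can absorb a loss that would cripple it under strain. I remember that a protein variant can look as heat-stable as normal in plain buffer and fall short in a cell-like concentration of polymer, probably because crowding promotes self-association.

Ordinary fog-2 females might be my plain buffer. I would see fertile daughters, then write either that the mark is unnecessary or that their own MES-3 repairs the damage.

What sensitizes this cross has to be looked up. The reported answer, unexplained and without supporting comparisons, is mothers carrying both mes-3/+ and homozygous fem-2(ts). The feminizer is therefore part of the test.

I will build mes-3(bn35)/hT2-GFP; fem-2(b245ts), shift L4s to 24 °C, and use their green daughters after checking for self-progeny. Fathers will come from the same stock at 15 °C, non-green for unmarked sperm and green for controls. Mating and rearing stay at 15 °C. Since even heterozygotes from unmarked sperm should be mostly sterile, fertile broods will send me first to maternal genotype and temperature.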